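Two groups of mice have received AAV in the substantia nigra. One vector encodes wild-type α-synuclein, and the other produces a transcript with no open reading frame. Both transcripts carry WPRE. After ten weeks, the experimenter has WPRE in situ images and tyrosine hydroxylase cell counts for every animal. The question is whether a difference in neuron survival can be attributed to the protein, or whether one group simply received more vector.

A quick density comparison could wrongly declare the controls underdosed. To see why, write an approximate model:

Density ∝ surviving transduced cells per area × genomes per cell × detectable RNA per genome.

Density compares delivery only if the last factor is shared. Coding RNA fills cells, but RNA lacking a reading frame tends to remain sparse and punctate, probably through nuclear retention or decay. This difference can outweigh both a higher control dose and the death of α-synuclein neurons. Normalizing survival to density would therefore import an RNA effect into the result.

A useful measure must depend less on that factor. The location of labeled cells qualifies, provided that single puncta are detected. Set the threshold with pilot and uninjected sections, outline the labeled territory serially, and calculate:

Coverage = territory within the nigra ÷ total nigral area.

Positive-pixel area would reintroduce cell filling. Tissue vector DNA, sampled before degeneration, avoids both RNA handling and cell loss.

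This reasoning rests on thin evidence and predicts only a direction. Verify the two patterns under high magnification with a nuclear stain.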